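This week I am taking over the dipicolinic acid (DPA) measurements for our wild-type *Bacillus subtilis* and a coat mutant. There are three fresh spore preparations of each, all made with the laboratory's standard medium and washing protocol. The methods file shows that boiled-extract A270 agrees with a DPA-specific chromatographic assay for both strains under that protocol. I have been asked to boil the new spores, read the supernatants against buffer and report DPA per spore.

The first thing to check is whether A270 has been validated for these exact strains, prepared in this way. It has, so I can use the usual boiled reading against buffer.

I would be wary with an uncharacterized mutant or a new purification method. Proteins and nucleotides absorb at 270 nm too, and spores with hardly any DPA can read high before boiling, as is known for some *Clostridium difficile* mutants. In that situation, equal boiled readings would leave the question open, and I would need an unboiled control for each preparation and confirmation by terbium fluorescence. Here, a specific assay has already established that the absorbance tracks DPA in both strains, and neither the medium nor the washing has changed. There is no reason to repeat that work.

My plan is therefore the routine one.

1. I will count each preparation and suspend the number of spores that our protocol specifies in its usual buffer, noting the volume.
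2. I will boil the capped tubes for the established time, cool them and pellet the spores.
3. I will zero the spectrophotometer on that buffer and read the clear supernatants at 270 nm in a quartz cuvette.
4. I will read DPA standards made in the same buffer and convert absorbance to concentration, diluting any extract that lies above the linear range.
5. I will calculate DPA per spore as concentration × dilution factor × extract volume / spore count.
6. I will report the mean and spread of the three preparations for each strain, with a reference to the validation in the methods file.

If the values match, I will report that the two strains have similar DPA content. If they differ by clearly more than the variation between preparations, I will report a difference in DPA.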